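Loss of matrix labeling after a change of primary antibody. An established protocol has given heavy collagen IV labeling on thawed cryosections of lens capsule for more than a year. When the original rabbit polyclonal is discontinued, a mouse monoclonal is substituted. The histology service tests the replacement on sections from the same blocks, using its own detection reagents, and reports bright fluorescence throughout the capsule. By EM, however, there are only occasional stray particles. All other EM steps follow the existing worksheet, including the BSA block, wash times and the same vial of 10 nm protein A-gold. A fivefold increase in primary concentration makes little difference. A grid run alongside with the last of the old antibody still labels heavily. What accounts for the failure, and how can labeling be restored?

Most likely the monoclonal is a mouse IgG1, which protein A binds poorly. The rabbit control shows that the gold works, while histology detected the new antibody with its own secondary. Check the isotype, return to the normal primary concentration, and use either fix.

- Add rabbit anti-mouse IgG after the primary washes, at roughly 2 to 10 µg/ml for 20 to 30 minutes, then wash and apply your protein A-gold.
- Substitute 10 nm goat anti-mouse gold, typically at 1:20, if you prefer one fewer step. Gold secondaries can label dense matrix sparsely, so use the rabbit bridge if counts are low.

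Include a no-primary grid, especially with mouse tissue, where endogenous IgG can label. If labeling still fails, try fluorescence on thawed sections without retrieval. If histology's signal depended on unmasking, reproduce that step or choose another rabbit polyclonal.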